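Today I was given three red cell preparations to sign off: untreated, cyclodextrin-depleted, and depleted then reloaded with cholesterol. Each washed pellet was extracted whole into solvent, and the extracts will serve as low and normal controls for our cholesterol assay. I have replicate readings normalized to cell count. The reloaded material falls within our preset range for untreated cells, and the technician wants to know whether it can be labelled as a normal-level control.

Would I need microscopy here? It matters when reloaded cells are used to test deformability, because their cholesterol total can recover while rim domains stay lost and filtration stays impaired. That calls for counting and locating domains on live cells.

These preparations, however, are solvent extracts for a concentration assay. No membrane organization survives extraction, and nobody is inferring anything about cell mechanics. The amount is the whole question, so the bulk measurement answers it. I will check the blanks, calibration and replicate agreement as usual, then approve the normal-level label.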